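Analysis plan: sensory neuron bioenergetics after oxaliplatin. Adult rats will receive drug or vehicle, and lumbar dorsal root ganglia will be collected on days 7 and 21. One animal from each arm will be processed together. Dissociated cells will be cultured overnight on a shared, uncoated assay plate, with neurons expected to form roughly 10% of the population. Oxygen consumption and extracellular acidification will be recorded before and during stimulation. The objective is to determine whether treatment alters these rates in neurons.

Cultures will remain unpurified, because cell counts can greatly overstate the glial contribution, even to acidification. As evidence for this is limited, both arms will include sister wells washed shortly after plating to dislodge the large, loosely attached neurons. These will be assayed alongside mixed wells, with NeuN and DAPI staining confirming that other cells remain. For each background-corrected readout and condition, the non-neuronal share will equal (washed rate / mixed rate) × (mixed-well non-neuronal count / washed-well non-neuronal count). Only if that share could plausibly explain the treatment effect will we enrich neurons or report mixed-culture results.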